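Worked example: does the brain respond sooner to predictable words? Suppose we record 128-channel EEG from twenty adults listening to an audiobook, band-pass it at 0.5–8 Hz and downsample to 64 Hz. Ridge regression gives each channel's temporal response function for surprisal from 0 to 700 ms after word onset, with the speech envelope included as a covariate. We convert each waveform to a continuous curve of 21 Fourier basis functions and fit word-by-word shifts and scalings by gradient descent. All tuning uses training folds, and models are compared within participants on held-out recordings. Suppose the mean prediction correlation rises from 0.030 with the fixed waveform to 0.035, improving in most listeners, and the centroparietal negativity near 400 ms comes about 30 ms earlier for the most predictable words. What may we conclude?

The first consideration is whether the continuous curve faithfully represents the measured response. Twenty-one Fourier functions provide a constant and ten sine-cosine pairs, which over 700 ms reach about 14 Hz. The data were filtered at 8 Hz, so the basis covers essentially everything retained. Some distortion can occur at the window's edges, but it should hardly affect a broad negativity near 400 ms. Nor does 64 Hz sampling prevent estimation of a 30 ms shift, since this is about two samples of a smooth, adequately sampled waveform.

The second is whether flexibility alone explains the improvement. With all tuning confined to training folds, fitting noise would tend to lower held-out accuracy. A rise from 0.030 to 0.035 is small in absolute terms, but correlations this low are normal for word-level predictors of continuous EEG, and the gain appears in most listeners. Some of it may come from scaling, so a scaling-only model with a word-onset term would isolate the contribution of timing.

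The third is that predictable words tend to be shorter and may be identifiable sooner. The envelope covariate handles much of the acoustic response, though not word length itself. This bears on why the response is earlier, and a duration-matched comparison would address it.

The results support the conclusion that a word-dependent waveform predicts EEG better than a fixed one, and that the N400-like response occurs about 30 ms sooner for the most predictable words. This is consistent with context speeding word processing, stated as an association in natural speech, and the Fourier approximation gives no reason to doubt it.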